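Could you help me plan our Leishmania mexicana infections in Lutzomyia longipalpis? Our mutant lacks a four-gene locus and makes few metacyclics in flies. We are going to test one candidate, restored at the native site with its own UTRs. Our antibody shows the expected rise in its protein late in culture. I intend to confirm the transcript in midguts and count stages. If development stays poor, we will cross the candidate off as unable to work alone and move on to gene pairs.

Crossing it off on those data could discard a gene whose protein was never supplied in the fly. In L. major, a similarly built add-back can look normal in culture and make RNA in the vector without detectable protein there. It is not established whether L. mexicana does the same, so build the check into your infections.

1. Prepare four lines: wild type, deletion, candidate add-back and intact-locus add-back. Restore the locus as one segment, as reassembly from separate constructs can fail to rescue.
2. Start from the L. major conditions. Offer 10^6 early log-phase promastigotes per ml of heat-inactivated rabbit blood, and hold the fed flies at 26°C.
3. Smear midguts on day 12, or on the day you normally score mature infections in this vector.
4. Fix in 100% methanol, permeabilize in PBS with 0.2% Triton X-100, and block. Apply your primary antibody and a fluorescent secondary to all four lines in one session.
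5. Score each cell for both fluorescence and stage. This pairing matters most, because it determines what a negative means. As a starting definition, metacyclics have a body under 14 μm and a flagellum at least twice as long as the body.
6. Confirm that wild type and the intact-locus line stain and develop, and that the deletion is negative. Otherwise, sort out the assay before reading the candidate.

If the candidate line has plenty of the normally expressing stage but no signal, try a different construct first. If it has neither signal nor many cells of that stage, report sufficiency as unresolved, since the lack of protein could lie upstream or downstream of the block. Keep the candidate on your list in that case, and also if you cannot stain gut cells. Cross it off and move to pairs when its protein is normal in the gut and only the intact locus restores development.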